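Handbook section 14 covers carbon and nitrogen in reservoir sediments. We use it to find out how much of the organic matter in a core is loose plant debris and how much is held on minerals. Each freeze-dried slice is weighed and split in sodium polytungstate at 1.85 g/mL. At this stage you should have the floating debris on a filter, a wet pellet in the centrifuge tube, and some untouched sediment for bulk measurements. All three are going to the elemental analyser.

These data arise by multiplying each fraction's mass by its measured concentration, so anything poured away beforehand vanishes from the budget. The pellet is saturated with sodium. Rinsing dilutes the salt that keeps it flocculated and probably releases organic matter into solution, beyond the reach of a centrifuge. In topsoil, expect three washes to cost roughly a tenth of total carbon. The loss from sediment is uncertain, but you can check it with washed and unwashed duplicates.

1. Analyse the reagent powder for C and N, because some will stay in the sample. Use a low-nitrogen grade, since ordinary polytungstate can inflate N substantially.
2. Keep to one liquid, and calibrate any sonication in it, because the liquid affects how carbon divides between fractions.
3. Aspirate all the liquid you can and **do not wash the pellet**. This step matters most, as it keeps the organic matter in the sample. Rinse the floating debris normally.
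4. Move the pellet into a tared dish, including any transfer water, which may carry carbon. Dry it to constant mass at about 50 °C.
5. Weigh it with the salt, grind all of it to spread the salt evenly, and keep it dry in a desiccator.
6. If carbonates are present, acid-fumigate weighed subsamples in a fume hood so that only organic C is measured. Tell the analyser operator about the salt.
7. Calculate pool C (g/kg sediment) = measured C (g/kg fraction) × fraction mass / starting dry mass, and do likewise for N. Use the salt-inclusive mass, because the extra weight then cancels the dilution.
8. Calculate recovery (%) = 100 × summed pools / bulk content. A shortfall points to losses, while N above 100% suggests contamination.

If another assay needs salt-free sediment, wash a separate portion for it.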